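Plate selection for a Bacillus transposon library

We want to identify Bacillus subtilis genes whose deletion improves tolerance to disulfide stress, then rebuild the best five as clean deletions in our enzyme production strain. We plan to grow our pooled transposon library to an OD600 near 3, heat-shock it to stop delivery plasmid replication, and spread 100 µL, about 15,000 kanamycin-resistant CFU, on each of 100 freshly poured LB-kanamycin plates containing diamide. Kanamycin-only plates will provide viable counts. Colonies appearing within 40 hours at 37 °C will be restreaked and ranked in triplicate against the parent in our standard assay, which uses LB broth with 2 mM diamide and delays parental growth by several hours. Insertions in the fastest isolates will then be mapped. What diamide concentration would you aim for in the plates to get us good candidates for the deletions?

The 2 mM in your broth assay is a dose that a whole population survives. Diamide is used up as it oxidises thiols, and cells keep regenerating those thiols, so a culture can gradually clear it and resume growth. That probably explains much of the delay you see. An isolated cell on agar has no such help, because diffusion replaces whatever it destroys. A concentration that merely delays a culture could therefore prevent colony formation altogether, even by the modestly improved mutants you want.

Your inoculum matters for the same reason. Undiluted culture at OD 3 holds far more than 15,000 cells per 100 µL, so either you are diluting it or most cells are kanamycin sensitive. Those bystanders might consume some diamide, but I would not rely on cells being killed by kanamycin to clear an entire plate. The heat shock could also give some cross-protection, although that should fade as cells divide, and restreaking will expose temporary survivors. Decay during storage is little concern with fresh plates, and 1.5 million CFU is ample for about 4,200 genes if the library is diverse.

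Going too high carries a second risk. If no single knockout can grow, the few colonies you recover may owe their resistance to spontaneous mutations elsewhere. They could pass your broth assay and yield a mapped insertion, yet show nothing when rebuilt as clean deletions.

I would aim for a few tenths of a millimolar, with 0.3 mM as a first guess. I am fairly confident that 2 mM is too high, but much less sure of the exact threshold. Before pouring all 100 plates, spread the library, prepared exactly as planned, on 0.1, 0.2, 0.3, 0.5, 1 and 2 mM, and use the lowest concentration that suppresses the general background at 40 hours while leaving a handful to a few dozen distinct colonies. Then backcross your best insertions into the clean parent and confirm that tolerance follows them before choosing the five deletions.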